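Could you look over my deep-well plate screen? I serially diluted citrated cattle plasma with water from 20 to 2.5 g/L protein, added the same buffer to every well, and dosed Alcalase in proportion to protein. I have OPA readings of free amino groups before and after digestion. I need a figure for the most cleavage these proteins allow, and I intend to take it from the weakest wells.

Those wells carry as much plasma salt and anticoagulant per unit of enzyme as the strongest, so they may read about a third low. That estimate rests on limited evidence, so check it on your plate. Dialyse some plasma cold against distilled water with a 14 kDa membrane, changing the water until its conductivity stays near 1 µS/cm. Reassay protein, then recalculate dilutions and enzyme doses. Run dialysed and untreated series together, subtracting each one's undigested blanks. Take attainable cleavage under your conditions from the dialysed wells.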